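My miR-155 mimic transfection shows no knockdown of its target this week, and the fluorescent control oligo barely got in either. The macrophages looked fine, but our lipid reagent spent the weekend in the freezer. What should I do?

Replace the lipid reagent. Freezing can damage these formulations, and poor uptake of the fluorescent oligo points to failed delivery, so your mimic is probably fine.

1. Get a new or borrowed tube that has stayed at 4 °C.

2. Repeat your usual conditions, typically 10 to 30 nM mimic, with a negative control mimic. Include fluorescent oligo wells with both old and new reagent.

3. Check uptake the next morning, then measure target mRNA at 24 to 48 hours and protein at 48 to 72.

If both reagents deliver poorly, try a fresh oligo aliquot, make the complexes in serum-free medium, and use a new batch of cells, since macrophages vary with donor and differentiation state. Electroporation is the fallback if lipid delivery stays poor.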